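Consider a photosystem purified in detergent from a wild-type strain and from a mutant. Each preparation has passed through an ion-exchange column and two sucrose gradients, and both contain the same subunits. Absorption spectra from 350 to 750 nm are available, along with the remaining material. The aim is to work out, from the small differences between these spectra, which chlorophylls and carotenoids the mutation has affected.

A spectrophotometer sees every pigment in the sample, whether it is built into the protein or merely carried along. Per monomer, a spectrum is therefore S(λ) = P(λ) + kC(λ), where P represents integral pigments, C is the spectrum of one carotenoid, and k counts loose carotenoids.

To put measurements on this scale, use a region where carotenoids barely absorb. The area Q over 550–750 nm tracks chlorophyll, so S(λ) = N × A(λ)/Q, where A is baseline-corrected absorbance and N is chlorophylls per monomer. Take equal N for a pure shift. Mutant minus wild type is then

ΔS = ΔP + Δk × C.

Two gradients do not guarantee that Δk is zero. Its term appears at 350–520 nm with either sign, and in photosystem I one extra carotene contributes roughly 2% of the red maximum, rivalling a single-chlorophyll change. One subtraction cannot separate the terms, and HPLC also measures their sum. Gentle purification, however, should reduce k while preserving P, which leads to the procedure.

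1. Measure aliquots against matched blanks at an absorbance near 0.8 at 680 nm.
2. Dilute the remainders twofold in 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside. Harsher detergent could alter P.
3. Centrifuge both in parallel through fresh 10–30% sucrose gradients in that buffer, using a swinging-bucket rotor at 240,000 × g for 12 hours.
4. Take the same oligomeric band from each and measure as before.
5. Scale all four spectra and overlay the earlier and later ΔS.

A carotenoid feature that disappears while the red difference stays fixed belonged to Δk. Partial shrinkage calls for another gradient, and a changing red difference suggests damage or free chlorophyll. Only unchanged features exceeding the variation among wild-type preparations are candidates for ΔP. Confirm carotenoid candidates structurally or by analysing the repurified pigments.

Evidence on how many gradients suffice is thin, so look for a plateau. If weakly bound pigments are your subject, report both stages, since k may hold a real effect.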